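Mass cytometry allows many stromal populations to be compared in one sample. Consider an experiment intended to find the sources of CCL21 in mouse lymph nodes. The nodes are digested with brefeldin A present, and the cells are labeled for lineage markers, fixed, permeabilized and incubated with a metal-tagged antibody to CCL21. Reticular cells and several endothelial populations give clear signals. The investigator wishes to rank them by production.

These counts cannot yet support a ranking. The instrument records the metal on a whole cell, wherever the antibody bound. CCL21 adheres to heparan sulfate, so a population coated with its neighbors' chemokine may outrank one that synthesizes it. Blocking secretion does not strip this coat, and an isotype control misses it because the antibody is recognizing its true target.

Divide each suspension in two. Label one portion for CCL21 while it is intact and cold, then fix and permeabilize it. Label the other after permeabilization. Keep the clone, concentration and acquisition settings identical, and provide a background control for each. Using untransformed, background-subtracted medians, calculate for every population:

Internal signal ≈ permeabilized signal − intact signal.

Compare populations on this difference, and accept them as producers only where transcript measurements agree, since cells also endocytose chemokine. A largely external signal with little transcript suggests capture. Fixation alters staining, and the subtraction is not a validated correction, so check it by blocking surface epitopes with unlabeled antibody of the same clone before staining internally.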